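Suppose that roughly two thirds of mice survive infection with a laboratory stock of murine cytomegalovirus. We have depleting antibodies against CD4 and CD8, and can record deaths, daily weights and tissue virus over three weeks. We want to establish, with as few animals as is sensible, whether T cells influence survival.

The usual screen removes both subsets, but this measures a sum whose terms can cancel. Let control survival be S0. Removing CD4 cells gives S4 = S0 + a, and removing CD8 cells gives S8 = S0 + b. Because subsets can compensate for or restrain each other, removing both gives SB = S0 + a + b + I, where I is their interaction.

The screen sees only a + b + I. A positive I can therefore conceal two harmful single depletions. Three unknowns require three contrasts, so run all four groups concurrently. Then I = SB − S4 − S8 + S0. Independent variances add, giving an approximate standard error of √Σ[S(1−S)/n].

Size groups to detect a and b: roughly 25 each for a fall to 20% survival, or 70–80 for 40%. Test each depletion against control by log-rank at 0.05/3.

These terms ignore lingering disease, so examine weight recovery and survivors' late virus before dismissing T cells. Cancellation is not universal, and double depletion is sometimes the deadliest treatment. Check your own four curves.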